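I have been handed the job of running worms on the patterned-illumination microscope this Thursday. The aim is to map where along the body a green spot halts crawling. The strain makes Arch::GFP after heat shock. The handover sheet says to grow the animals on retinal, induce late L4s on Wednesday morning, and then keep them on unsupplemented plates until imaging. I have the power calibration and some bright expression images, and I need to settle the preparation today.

I need to ask when the protein and the retinal will actually be in the worm together. On this sheet, they hardly will. Arch takes around 12 hours to become fully effective, and leftover retinal seems inadequate within around 6. I would probably get a blank map and blame the spot size. Those bright images tell me nothing about loading, since GFP shines either way.

So on Wednesday I will give 30 minutes at 37°C and put the larvae back on food with 500 µM retinal, covered, at 20°C. They can move to unsupplemented plates on Thursday, 24 hours after induction. Loaded Arch should last at least another day, which covers my session.

If someone has already followed the old sheet, I can start feeding that batch retinal at 24 hours and image 3 hours later.

The support for these intervals is slim, and depletion is only an inference. Before mapping, I will illuminate whole animals at 550 nm and 11–16 mW/mm², comparing mine with always-supplemented and never-supplemented siblings.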